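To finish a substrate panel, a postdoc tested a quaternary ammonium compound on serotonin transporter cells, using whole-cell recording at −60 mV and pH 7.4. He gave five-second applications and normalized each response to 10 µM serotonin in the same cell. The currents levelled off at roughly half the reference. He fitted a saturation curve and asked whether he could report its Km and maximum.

The usual first choice is to fit I = Imax·C/(Km + C), and here it is right. A low maximum can mislead when a lipophilic amine crosses the membrane as a neutral base and inhibits the transporter from inside. Those substrates call for a pH 5.5 bath, with decay measured in saturating blocker. His quaternary ammonium compound is permanently charged, so it has no neutral form for acidification to suppress. He should keep the pH 7.4 data, inspect the residuals, and report Km and relative Imax with their uncertainties and recording conditions.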